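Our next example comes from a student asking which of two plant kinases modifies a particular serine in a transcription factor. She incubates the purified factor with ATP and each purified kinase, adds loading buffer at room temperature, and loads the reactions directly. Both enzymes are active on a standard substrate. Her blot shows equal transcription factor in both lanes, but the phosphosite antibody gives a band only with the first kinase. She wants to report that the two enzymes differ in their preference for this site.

A hurried verdict of "preparation artifact" would throw away a sound result. That worry belongs to experiments in which cells are heated in SDS, since this can erase a phospho-specific band while total protein remains, even with inhibitors. There, you would compare unheated glass-bead lysis of the same culture before trusting the blank.

Now look at what she did. She used purified proteins, extracted no cells, and heated nothing. The very same site also gives a band in the neighboring lane after identical handling. An extraction comparison has nothing to test.

So she should finish this as an ordinary kinase assay. She repeats the reactions over a time course, including a reaction without ATP and a substrate with the serine changed to alanine. She keeps exposures in the linear range, subtracts background, and divides each phospho-signal by its total signal. If the controls are blank and the difference holds, she reports that the first kinase phosphorylates the site and the second does not do so detectably under these conditions.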